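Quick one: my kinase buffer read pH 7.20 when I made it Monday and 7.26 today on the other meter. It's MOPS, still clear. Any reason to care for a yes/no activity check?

No, go ahead and use it. A difference of 0.06 is ordinary disagreement between two meters, and a couple of degrees in temperature shifts MOPS by a few hundredths as well. Even if the change were real, it wouldn't alter a yes/no kinase result, and both readings sit right where MOPS buffers best.

Don't adjust it back to 7.20. If the recipe includes DTT, add that fresh on the day, since it does go off in solution, and run your usual positive and no-enzyme controls.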